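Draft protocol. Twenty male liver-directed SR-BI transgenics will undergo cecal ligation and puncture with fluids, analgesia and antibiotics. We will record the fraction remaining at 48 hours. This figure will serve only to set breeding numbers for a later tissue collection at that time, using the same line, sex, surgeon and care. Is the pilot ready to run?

Comments. The transgene increases one organ's uptake of a material that others need, so deaths could originate well away from its site of expression. Indeed, such mice can have nearly empty adrenal lipid stores and inadequate corticosterone in sepsis, probably because HDL cholesterol is diverted to the liver. Anyone attributing their mortality to immunity would need steroid and vehicle arms in every genotype.

You are attributing it to nothing, however. Adrenal insufficiency may well cost you animals, but it will do so in the later cohort too, and belongs in your estimate. The pilot is ready.

1. Operate and provide care as drafted.
2. Apply the humane endpoints intended for the later cohort.
3. Calculate 48-hour survival with its confidence interval.
4. Divide the number of tissue donors needed by that fraction, allowing for its uncertainty.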